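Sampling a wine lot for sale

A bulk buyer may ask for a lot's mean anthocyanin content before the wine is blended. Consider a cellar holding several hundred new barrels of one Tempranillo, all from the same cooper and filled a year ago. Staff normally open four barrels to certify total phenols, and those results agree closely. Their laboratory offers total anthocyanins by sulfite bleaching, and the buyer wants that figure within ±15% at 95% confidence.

A sample size belongs to a particular measurement and cannot simply be carried over to another. The bleaching assay deducts scaled sulfite-resistant color from total color in acid. In wine whose pigment is largely polymerized, the two terms are close, so their difference is unstable. Barrels with a coefficient of variation (CV) of 3% for phenols can thus show 30–50% for anthocyanins.

For n randomly chosen barrels from a large lot, the percent margin is t × CV/√n, with t taken at n − 1 degrees of freedom. Increase n until the margin meets the specification. At a CV of 35%, four barrels give about ±56%, and the buyer's requirement takes 24.

Before opening so many or declining the request, split some individual barrel samples between bleaching and either liquid chromatography or the pH-differential assay. In other wines these methods can yield CVs of 3–10%, which would call for about five barrels at most. The reason is unknown, and all these ranges rest on few wines, so the certificate should use the lot's own CV and name the assay.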